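One green bundle runs through the optic stalk of a fly larva that should have no labelled axons. I've been reading about this in mosaic labelling, where Gal80 represses fluorescence outside chosen clones. With the driver GMR-Gal4, the larval optic nerve escapes, for unknown reasons, and can pass for an overshooting axon. What I take from it is that repression can be incomplete even in a correctly built system.

Now for my own construct.

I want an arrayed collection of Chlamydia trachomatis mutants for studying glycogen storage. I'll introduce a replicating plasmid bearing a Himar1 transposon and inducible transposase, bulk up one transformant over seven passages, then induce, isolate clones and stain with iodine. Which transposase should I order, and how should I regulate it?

I too am counting on something being silent because I've repressed it, and any escape will have generations in which to add up. My switch is the counterpart of Gal80, and uninduced transposition is the green bundle. That's a shared pattern only. The fly worker can also learn to ignore the nerve, whereas I can't recover cells that lose their donor plasmid or an essential gene. I could reach induction day with nothing to induce.

So I need the most active enzyme that will last the course. With a short expansion on a temperature-sensitive plasmid, I'd try hyperactive C9. In Chlamydia, its carriers can die out, probably from early jumping, while intermediate E137K survives passage and still inserts. I'll order E137K with both a tet promoter and a theophylline riboswitch, and follow it under selection against an empty vector for at least seven passages.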